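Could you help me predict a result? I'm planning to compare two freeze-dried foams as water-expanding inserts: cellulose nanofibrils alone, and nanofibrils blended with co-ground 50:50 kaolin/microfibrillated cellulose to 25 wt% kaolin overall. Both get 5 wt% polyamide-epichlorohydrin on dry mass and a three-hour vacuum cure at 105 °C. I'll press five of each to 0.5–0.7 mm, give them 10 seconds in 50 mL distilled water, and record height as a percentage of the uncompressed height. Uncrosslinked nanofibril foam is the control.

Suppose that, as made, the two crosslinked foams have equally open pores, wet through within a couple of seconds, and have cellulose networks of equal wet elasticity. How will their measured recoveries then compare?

Let's follow a foam through the test. Pressing buckles its walls, and hydrogen bonds hold them folded. Water releases those bonds, and the crosslinked network springs back. With pore openness, wetting and wet elasticity equal, any difference must enter during pressing or soaking.

First, could the water carry kaolin away and cost us height? Loose particles may escape from cracked walls, but co-grinding entangles the clay with fibrils, and the cationic resin helps anchor it to the anionic cellulose. Ten seconds gives little opportunity for leaching. We are also measuring height, which the cellulose skeleton sets, so even losing a few percent of the mass would hardly register. The walls themselves would have to disintegrate, which is unlikely with an equally elastic wet network. Kaolin does take up some resin, but any resulting weakness is already excluded by your supposition.

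Second, could pressing jam the platelets together or crush the clay foam harder? Taking rough densities of 2.6 g/cm³ for kaolin and 1.5 for cellulose, the clay makes up only about 16% of the solid volume. That is too little to form a continuous rigid skeleton, and kaolin barely swells or cements. At equal foam mass, the blend actually has about a tenth less solid to squeeze into the gap. We should match starting heights, so that both see the same strain and the pressed thickness contributes equally to the percentage.

We should therefore expect the two crosslinked foams to recover to about the same percentage of their original height, with any difference probably within the scatter of five specimens. Both should clearly outperform the uncrosslinked control, which will probably recover poorly or slump. Slight cloudiness in the water would not change that prediction.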